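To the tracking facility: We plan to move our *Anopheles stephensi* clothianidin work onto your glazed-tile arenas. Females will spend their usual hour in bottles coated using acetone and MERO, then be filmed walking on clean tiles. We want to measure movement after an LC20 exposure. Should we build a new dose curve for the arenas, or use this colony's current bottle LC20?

Reply: Bringing an adjuvant-dependent treatment to new apparatus can change its strength. Insecticides that need MERO can be about 10 to 200 times weaker when coated on tiles, for no established reason, so a bottle LC20 copied onto a tile would underdose your insects.

For that to happen, though, the tile must deliver the insecticide. Your females receive their whole dose in the same bottles used to establish the LC20, and our tiles are only a floor to walk on. Use the current bottle value, with your normal MERO level, drying time and exposure, and transfer the females for filming as planned.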